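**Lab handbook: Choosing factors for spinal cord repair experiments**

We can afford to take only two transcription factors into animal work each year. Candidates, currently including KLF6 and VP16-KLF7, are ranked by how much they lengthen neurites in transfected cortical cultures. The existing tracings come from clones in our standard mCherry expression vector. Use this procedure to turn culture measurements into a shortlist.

1. Flag scores obtained with 2A-linked mCherry. KLF6 can lose most of its benefit in this format while VP16-KLF7 remains effective, which could misdirect our animal work.
2. Remeasure KLF6 and any apparent failures as untagged proteins, because fluorescence does not prove activity.
3. Label cells with one part separate EGFP plasmid per four parts candidate or control plasmid. Roughly nine in ten green neurons should express both.
4. Rank candidates using these new lengths, so that construct losses do not eliminate good genes.
5. Check any linked vector intended for animals against its untagged counterpart. Evidence for the penalty is sparse, and many proteins tolerate 2A.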